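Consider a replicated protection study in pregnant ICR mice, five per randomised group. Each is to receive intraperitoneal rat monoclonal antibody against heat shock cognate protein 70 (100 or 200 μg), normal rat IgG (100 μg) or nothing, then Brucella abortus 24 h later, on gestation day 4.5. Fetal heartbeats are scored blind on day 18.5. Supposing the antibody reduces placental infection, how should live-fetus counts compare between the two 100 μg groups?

Let's follow an antibody molecule from the injection on day 3.5. Within hours we drain from the peritoneum into the blood, where 100 µg gives us roughly tens of micrograms per millilitre. Most Hsc70 is inside cells and out of our reach, so little of it soaks us up. When the bacteria arrive a day later, we are well distributed. The embryos are just implanting, and over the next few days their trophoblast giant cells develop in contact with maternal blood, where we can reach them.

Do we last long enough? We are rat IgG in a mouse, with a half-life of roughly several days, and anti-rat antibodies may speed our removal after a week or so. Little of us may remain on day 18.5. However, infection around implantation does much of its damage in the following few days, while we are still plentiful. We would have to disappear within a day or two to miss that window, which is unlikely. An embryo lost then still has no heartbeat on day 18.5, while one spared can go on developing, so the late count preserves the early benefit.

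Could the mother lose her embryos anyway? Her inflammatory response, particularly interferon gamma, contributes to abortion, and we do not clear infection from her spleen. That can limit rescue. To erase it, though, fetal loss would have to be almost independent of trophoblast infection, which is unlikely when those cells both host the bacteria and sustain the pregnancy. Normal rat IgG at the same dose accounts for the general effects of foreign antibody.

So, given reduced placental infection, we expect more live fetuses per dam with 100 µg of anti-Hsc70 than with 100 µg of normal rat IgG. The IgG group should resemble infected mice given no antibody, with substantial losses, while protection will probably be partial and vary between litters.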